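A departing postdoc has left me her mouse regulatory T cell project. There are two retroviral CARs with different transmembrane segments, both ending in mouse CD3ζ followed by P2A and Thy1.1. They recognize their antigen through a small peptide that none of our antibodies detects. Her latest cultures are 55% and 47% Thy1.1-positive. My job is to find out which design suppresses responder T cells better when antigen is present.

My first instinct is to plate equal Thy1.1-positive numbers. But Thy1.1 can accumulate even when its partner protein does not, so a Treg with almost no CAR would look like evidence against its transmembrane segment. I do not know how common this is in mouse cells, and a western blot will tell me about ours.

I need an antibody recognizing the cytoplasmic part of mouse CD3ζ. I will aim for five million cells per lysate, include untransduced Tregs, and load equal protein on a reducing gel. Native CD3ζ near 16 kDa will confirm that detection worked. The CAR should be an extra, heavier band. For a rough comparison, I will divide its unsaturated signal by the loading control and then by the Thy1.1-positive fraction, remembering that this includes protein inside the cell.

Only if the two are similar will I balance the cultures with untransduced Tregs and compare suppression. Otherwise the result is confounded. A nearly missing band sends me back to sequence the vector and try it without Thy1.1, then compare both designs in one verified format.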